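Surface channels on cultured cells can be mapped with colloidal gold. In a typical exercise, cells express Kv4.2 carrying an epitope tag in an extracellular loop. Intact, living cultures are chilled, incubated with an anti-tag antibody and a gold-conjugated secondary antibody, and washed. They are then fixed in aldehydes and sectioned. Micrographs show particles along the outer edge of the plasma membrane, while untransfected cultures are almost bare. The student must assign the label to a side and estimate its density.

The ordinary interpretation is correct here: the particles mark tags exposed on the cell surface.

Assigning a side takes more care when antibodies are applied to tissue that has already been fixed and permeabilized. In rodent brain prepared that way, the Kv4.2 antibody K57/1 specifically labels the cytoplasmic side, although it was raised against an extracellular loop. In such material, the side must be established by observation.

In this exercise, both antibodies bound while the cells were alive and intact, and unbound reagent was removed before fixation. Antibodies and gold conjugates do not cross an intact plasma membrane, and chilling suppresses endocytosis. Only the outer surface was available for binding, which agrees with the micrographs. The untransfected cultures show that the signal depends on the tagged channel.

Proceed with a standard surface count. Sample cells systematically and select membrane cut cleanly in cross-section. Count external particles within a preset distance that allows for the two antibodies and the gold. Divide by the membrane length sampled, subtract the corresponding density in untransfected cultures, and report particles per micrometer.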